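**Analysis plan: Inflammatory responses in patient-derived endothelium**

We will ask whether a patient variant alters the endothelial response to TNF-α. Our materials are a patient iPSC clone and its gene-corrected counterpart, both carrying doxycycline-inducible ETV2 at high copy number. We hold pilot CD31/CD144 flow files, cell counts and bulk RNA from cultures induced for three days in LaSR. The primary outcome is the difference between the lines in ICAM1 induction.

An immediate comparison of bulk ICAM1 could mistake a difference in cell composition for an effect of the variant. With ETV2 induction in LaSR, only about a third of cells may be endothelial. We will therefore establish purity first, chiefly by changing the induction medium.

1. **Seed densely.** Single cells from each clone will go onto Matrigel in mTeSR with ROCK inhibitor at 100,000, 200,000 and 300,000 cells/cm², to approach confluence by the next day.
2. **Induce without supplements.** Cultures will then receive plain DMEM/F12 plus 1 µg/mL doxycycline for three days, which should make more than nine in ten cells endothelial. Because insulin reduces purity, we will avoid Advanced DMEM/F12, Essential 6, ITS, N-2 and standard B-27. We will tolerate falling cell numbers.
3. **Verify the choice.** Support for this medium is narrow, and other groups have had mixed outcomes. We will run density-matched LaSR controls and choose conditions by day 3 CD31+CD144+ fraction and yield per input cell. Low purity or colony-like aggregates will prompt checks of medium and density before tests for silencing.
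4. **Recover numbers.** On day 3, we will transfer about 30,000 cells/cm² to collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Insulin is permitted during expansion.
5. **Qualify each batch.** On day 5, we will require at least 95% double-positive cells and uniform cobblestone morphology, then confirm acetylated LDL uptake and cord formation. All failed batches will be reported by genotype.
6. **Compare responses.** For each independent differentiation, we will calculate the log ratio of ICAM1 expression in TNF-α-treated versus untreated wells. We will report the difference between lines with its confidence interval, alongside each batch's purity.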